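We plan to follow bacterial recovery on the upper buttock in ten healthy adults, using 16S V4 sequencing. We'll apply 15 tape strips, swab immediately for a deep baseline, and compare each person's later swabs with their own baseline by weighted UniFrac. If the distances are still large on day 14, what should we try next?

Variation between people is the usual suspect, but your volunteers serve as their own references. Look instead at how the reference is collected, just after a step that removes what you want to measure. When almost nothing remains, a sensitive assay describes its own background.

Your tape lifts the outer layers where most bacteria live, so the baseline may be largely contaminants. Even well recolonized skin would then seem unrecovered.

At this site, bacterial DNA can become undetectable by about 15 strips, while 10 leave enough to sequence. Results differ between labs, so run 16S qPCR after 0, 5, 10 and 15 strips, and take the deepest level reliably above air-exposed blanks as your deep baseline. Assuming that is 10, swab separate patches stripped 0, 5 and 10 times on one buttock. Keep 15 strips for the wounds on the other, making one patch per visit on day 0 and swabbing each only once.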